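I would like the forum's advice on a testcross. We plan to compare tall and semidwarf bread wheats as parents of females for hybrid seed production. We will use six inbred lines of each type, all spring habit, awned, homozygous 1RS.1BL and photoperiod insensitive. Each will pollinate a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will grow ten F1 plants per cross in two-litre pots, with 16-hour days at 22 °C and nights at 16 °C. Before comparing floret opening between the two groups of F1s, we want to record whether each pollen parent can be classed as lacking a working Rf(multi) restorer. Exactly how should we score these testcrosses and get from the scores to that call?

I start from the position of Rf(multi) on 1BS, the arm that 1RS replaces. All twelve parents should lack it, so I expect sterile F1s, and the obvious score is seed set under bags. What could make that misleading?

Heat can sterilise wheat, perhaps affecting the height classes unequally, but 22 °C days are too mild. Sterile florets gape as their unfertilised ovaries swell, inviting stray pollen, but early bagging handles that. Restorers on other chromosomes could give some seed, so fertility would not prove that Rf(multi) is present.

Could a plant be sterile whatever its father carries? Here it could. Kotschyi cytoplasm combined with 1RS.1BL can also induce parthenogenesis, so some supposed F1s may be maternal haploids. These would have empty ears and no paternal genes, and would contaminate the floret comparison too. I cannot predict their frequency with this tester, and their smaller stature could pass for semidwarfism. However, haploids are also almost completely female sterile, whereas true male-sterile hybrids should set seed when given pollen.

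So I would bag two ears per plant before anthesis, note anther dehiscence, and at maturity divide the grains in the two basal florets of each well-developed spikelet by the number of those florets. I would record each plant separately. My one added precaution is to hand-pollinate a third ear with fertile wheat pollen, counting a plant as a sterile hybrid only if that ear sets well. Plants that fail leave both analyses.

As working thresholds, I would call a parent lacking functional Rf(multi) when at least five hybrids qualify and all show indehiscent anthers and no more than 1% bagged set. An inbred parent carrying the restorer should pass it to every true hybrid. Any consistent higher set I would record as restoration of unassigned origin, and mixed families as unresolved.

I am fairly confident that most or all parents will classify as lacking it, though less sure that every family will be completely sterile.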